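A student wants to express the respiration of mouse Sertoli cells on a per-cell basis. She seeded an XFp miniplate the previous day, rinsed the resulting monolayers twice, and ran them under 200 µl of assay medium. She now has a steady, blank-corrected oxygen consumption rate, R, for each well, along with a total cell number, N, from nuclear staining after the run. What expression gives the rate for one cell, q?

The signal comes from cells within the 2 µl chamber formed at the well floor. If these are a fraction f of the total, then R = qfN.

For evenly suspended cells, such as swimming sperm, f = 2/200. That is why they require heavy loading and normalization to just 1% of the well's population.

These Sertoli cells, however, form a rinsed monolayer. Lowering the probe displaces medium while the cells stay put, so f is taken as 1 and

q = R/N.

She should divide by her full nuclear count as usual, with no volume factor.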